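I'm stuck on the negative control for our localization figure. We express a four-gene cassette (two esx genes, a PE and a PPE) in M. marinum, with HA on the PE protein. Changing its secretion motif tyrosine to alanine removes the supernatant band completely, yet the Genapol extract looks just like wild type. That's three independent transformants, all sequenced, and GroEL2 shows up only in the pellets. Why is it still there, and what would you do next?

Your mutant may well still reach the surface without being released. Release and Genapol extractability can have different requirements, so a motif mutation can abolish one and spare the other. The Esx partners may supply their own targeting signal, though the mechanism is uncertain.

I'd delete both esx genes from the wild-type cassette, keeping the promoter, PE, PPE and their ribosome-binding sites intact. This can clear both fractions, though your PE may not depend on the pair. Accept the control if the PE is readily detectable in cells but absent from extract and supernatant, while PE_PGRS proteins still extract normally.

If the band remains, chromosomal esx copies may compensate, export may be pair-independent, or Genapol may be extracting PE protein that was never secreted. Small, overexpressed proteins stalled at the membrane or associated with the envelope can come out in detergent while GroEL2 stays behind, so a clean GroEL2 blot only excludes gross lysis. To test for export, put the wild-type and mutant cassettes into a strain lacking the relevant ESX system. If the band persists, it doesn't reflect export by that system. If it disappears, your point mutant is still exported, and you could try mutating the Esx motif too. ESX-5 is essential, so that needs a depletion strain or a permeabilized background such as one expressing MspA.

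Meanwhile, treat intact cells with proteinase K, around 100 µg/ml for 30 minutes, stop with PMSF, wash and extract. Include untreated cells and a digested lysate. Protection only in intact cells suggests an internal pool, while loss suggests exposure. Also reprobe your existing extracts for an inner membrane protein such as FtsH.

Until one control clears the extract, use the tyrosine mutant only to support motif-dependent release into the supernatant.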